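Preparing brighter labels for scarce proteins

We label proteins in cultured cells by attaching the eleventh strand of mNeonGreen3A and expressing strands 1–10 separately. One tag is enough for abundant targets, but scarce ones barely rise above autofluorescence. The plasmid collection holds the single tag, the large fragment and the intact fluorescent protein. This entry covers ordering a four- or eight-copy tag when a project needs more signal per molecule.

1. Shorten every repeat to positions 1–13, removing the final aspartate and two methionines. Four full-length copies are barely brighter than one, even with spacers and excess partner. The tail contributes little to the barrel, and its methionines probably help repeats stick together, although that explanation rests on structure prediction.

2. Order variants ending in one or two added aspartates, each with and without tyrosine replacing phenylalanine 12. Charge and polarity may keep neighbors apart, but not every edit helps. Retain five-residue glycine-serine spacers.

3. Fuse each array to H2B or trimmed SUMO, because unfused arrays are dim.

4. Screen the variants as arrays beside the native array, because single tags can hide the defect. Encode a reference fluorophore on the tag transcript and another marker with strands 1–10. Use fourfold excess large-fragment plasmid at constant total DNA.

5. Calculate B, the median split-to-reference ratio in marker-positive cells, and the gain B(n)/B(1). Compare B with intact protein too, since a weakened single tag inflates gain.

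6. Confirm an unchanged emission spectrum and inspect high expressers, because long arrays can still aggregate.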